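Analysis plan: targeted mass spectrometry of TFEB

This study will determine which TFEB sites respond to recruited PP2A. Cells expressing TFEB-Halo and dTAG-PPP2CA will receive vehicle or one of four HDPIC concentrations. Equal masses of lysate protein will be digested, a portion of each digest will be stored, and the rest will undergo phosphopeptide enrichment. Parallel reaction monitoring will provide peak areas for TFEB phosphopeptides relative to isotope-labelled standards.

Primary outcome. Each phosphopeptide will be normalised to total TFEB, measured in the stored digest using peptides that lack phosphosites. Relative to vehicle, corrected log2 change equals phosphopeptide log2 change minus total TFEB log2 change. TFEB abundance relative to stable reference proteins will be reported separately.

Rationale. Equal lysate input does not ensure equal TFEB. Chloroalkane compounds linking HaloTag to dTAG can cause dose-dependent target loss with no detectable dephosphorylation, making every uncorrected site appear responsive. The mechanism is unknown, so the extent of loss will be measured directly.

Decision rule. Expression-matched PPP2CA H118Q and dTAG-only lines will receive identical treatment. A site qualifies only if its corrected decrease depends on both compound and active enzyme. Falling abundance across all three lines will be classified as compound-driven depletion.

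Contingency. Depletion alone will not be taken to mean that TFEB resists PPP2CA, which dephosphorylates it rapidly through a non-covalent bromoTAG-dTAG bridge. We will retag, start with 100 nM BDPIC for two hours, and qualify that pairing, and any further target, by the same rule.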